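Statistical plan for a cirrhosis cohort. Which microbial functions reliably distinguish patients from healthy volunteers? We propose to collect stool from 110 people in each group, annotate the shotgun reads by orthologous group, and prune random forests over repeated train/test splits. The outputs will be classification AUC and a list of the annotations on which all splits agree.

The natural first move is to rank by SHAP and trust the list if AUC is good. In gut metagenomes, however, SHAP matches Gini importance on accuracy while leaving fewer annotations, frequently zero, above the knee in every split.

We will instead average Gini over 20 forests in each of ten 80/20 splits, cut at the knee, and repeat on the survivors for up to five rounds. The round with the best median AUC will provide the lists for ten, at least eight and at least one split, reported beside the unpruned AUC.

As labs have reached differing results, both metrics will be computed on our first-round forests, and unanimous counts compared at their knees and at matched size.

In cirrhosis, even Gini can keep only a handful of annotations without losing AUC. If so, we will train on only those dropped since round one, and try an earlier list if held-out AUC remains high. We will publish the Gini consensus unless our own comparison tells against it.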